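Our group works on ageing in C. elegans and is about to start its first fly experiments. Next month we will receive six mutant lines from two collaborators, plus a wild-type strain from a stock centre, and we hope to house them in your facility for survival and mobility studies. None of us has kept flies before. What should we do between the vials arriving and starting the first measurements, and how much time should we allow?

Allow two to three months before pilot measurements, and about six before definitive ones if the mutants need backcrossing. A generation takes about two weeks in practice at 25°C.

- Before shipping, arrange food, space and handling training with us, check import requirements, and ask your collaborators for full genotypes, backgrounds and matched controls.
- On arrival, transfer adults to fresh food and keep the original vials for their larvae. Quarantine for two generations, checking for mites.
- Meanwhile, verify each mutation, test for Wolbachia by PCR and establish backups at 18°C. Unlike worms, flies cannot routinely be frozen, so transfer backups monthly.
- Test three-week-old adults from every stock for Nora virus by RT-qPCR. It is common and can silently shorten lifespan, so an infected control can make mutants look long-lived. If any are positive, treat embryos from all lines (3% bleach, three minutes, two water rinses), rear on fresh food and retest before crossing. It spreads through faeces, so handle clean stocks separately and retest each aged cohort.
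- Backcross all six lines to your wild type for at least six generations, since background can affect lifespan as much as a mutation. Use carrier females, because males don't recombine, and follow unmarked alleles by PCR. You can skip this for lines recently backcrossed to a control you also receive.
- Expand for two generations at controlled larval density. Collect adults over 24 hours, let them mate for two days, then separate the sexes.

Plan on 100 to 150 flies per sex and genotype, at 15 per vial, transferred three times weekly. Survival runs take another three months. Practise climbing assays on spare wild types while you wait, testing at a fixed time of day and at least 24 hours after CO2 anaesthesia.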